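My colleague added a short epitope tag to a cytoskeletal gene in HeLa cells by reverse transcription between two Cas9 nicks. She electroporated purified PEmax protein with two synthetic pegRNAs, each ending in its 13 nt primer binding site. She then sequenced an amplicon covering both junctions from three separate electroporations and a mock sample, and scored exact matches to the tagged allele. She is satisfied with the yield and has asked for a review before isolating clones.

A hasty review would send her back to make 30 nt binding sites, costing her new RNAs to fix a problem this system does not have. That advice belongs to insertions in which LINE-1 ORF2p copies a polyadenylated template. ORF2p binds poly(A) preferentially and tolerates mismatches, so a genomic flap can apparently start on the tail and carry extra sequence into the first-strand junction. PEmax uses an engineered M-MLV reverse transcriptase, and her RNAs end at their binding sites. With neither ORF2p nor a tail in the design, 13 nt is an ordinary choice, and her usual workflow is appropriate.

She can finish it as follows.

1. Confirm that the PCR primers lie outside both nicks and the templated sequence, so that edited and unedited alleles both amplify.

2. Apply the same quality filter to every sample, and align reads to the original and tagged references with a window covering the entire edit.

3. Divide reads carrying the exact tag and two correct junctions by all quality-passing reads. Report each electroporation separately, along with the mean.

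4. Count partial tags, indels and scaffold-derived insertions as byproducts, as in any prime editing experiment. Use the mock sample to judge the background from PCR and sequencing.

5. Use the exact-edit frequency as a rough guide to how many clones to pick. Allow extra if every copy must be tagged, because HeLa cells often carry more than two copies of a gene.

6. Genotype each candidate across the full edit, check the reading frame, and confirm a tagged protein of the expected size by western blot.

Her scoring answers the question she asked, and she can proceed to cloning with the present pegRNAs.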